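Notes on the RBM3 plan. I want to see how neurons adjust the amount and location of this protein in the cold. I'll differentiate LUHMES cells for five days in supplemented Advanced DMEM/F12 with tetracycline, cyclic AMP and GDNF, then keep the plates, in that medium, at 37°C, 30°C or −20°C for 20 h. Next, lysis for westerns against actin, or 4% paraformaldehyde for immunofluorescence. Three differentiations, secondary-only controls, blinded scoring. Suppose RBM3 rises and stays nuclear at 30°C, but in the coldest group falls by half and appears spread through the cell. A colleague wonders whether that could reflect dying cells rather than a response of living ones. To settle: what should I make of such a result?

The deciding issue is what happens to the medium. At 30°C it stays liquid, and neurons generally tolerate 20 hours of such mild hypothermia while continuing to make protein. Death extensive enough to explain a rise in nuclear RBM3 is unlikely.

At −20°C, however, the medium will freeze, since its freezing point is only about −0.6°C and supercooling is very unlikely to last 20 hours in a plate. With no cryoprotectant, ice and concentrated salts will damage membranes, and thawing will add further injury. Nearly all the neurons should die. Transcription, translation and active nuclear transport also effectively stop, leaving little opportunity for a regulated response.

This damage readily explains both observations. RBM3 is a small, soluble protein that can escape from damaged nuclei, spread through the cell and wash away. Actin is partly retained in the cytoskeleton, so the RBM3-to-actin ratio can halve without any regulation. Secondary-only controls would look clean, and the artefact would recur in every differentiation.

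The colleague is therefore right about the coldest group: its result should be read as freeze-thaw leakage from dead cells. The 30°C result stands as a credible cold-shock response. The −20°C arm should be replaced with unfrozen conditions, such as 18°C and 4°C, with pH controlled and membrane integrity checked at harvest. Propidium iodide uptake before fixation and RBM3 in the thawed medium would confirm the explanation if needed.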